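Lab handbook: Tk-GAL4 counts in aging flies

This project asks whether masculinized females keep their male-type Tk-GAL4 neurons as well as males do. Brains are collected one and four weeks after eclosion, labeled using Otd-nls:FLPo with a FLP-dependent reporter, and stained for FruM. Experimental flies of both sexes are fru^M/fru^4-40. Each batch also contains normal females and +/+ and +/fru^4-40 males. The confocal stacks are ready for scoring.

The number of these neurons that fru^M specifies in a female depends on the allele opposite it. A wild-type partner leaves the set incomplete, which could be mistaken for early cell loss. Our females carry the deficiency, and our recombinase leaves fru untouched, so they should start with the male complement. Score the existing stacks by the standard procedure.

1. Code the filenames, so that knowledge of age and sex cannot influence borderline calls.
2. Identify cells by FruM staining and projections, because the driver labels other neurons too.
3. Count each hemibrain and flag faint cells, since a fading reporter does not prove that a neuron has died.
4. Check the controls to confirm the labeling. Young males should have roughly five or six cells per side, and normal females should lack them.
5. Average the two sides of each brain, because they come from one animal.
6. Compare the experimental groups by ANOVA with sex, age and their interaction, followed by Tukey's test. The interaction tests whether retention differs between the sexes.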